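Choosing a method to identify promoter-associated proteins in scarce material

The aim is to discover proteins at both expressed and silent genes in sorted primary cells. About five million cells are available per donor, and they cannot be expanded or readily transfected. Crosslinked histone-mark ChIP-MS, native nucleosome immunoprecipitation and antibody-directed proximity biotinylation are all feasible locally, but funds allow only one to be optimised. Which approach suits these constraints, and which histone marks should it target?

I'd optimise antibody-directed proximity biotinylation. It needs no transfection, and its labelling amplification and stringent streptavidin washes suit scarce material.

1. Target H3K4me3 for active and poised promoters, and H3K27me3 for Polycomb-silenced genes. H3K27me3 extends beyond promoters, and both marks miss many DNA-methylated silent promoters.
2. Start with about 1.5 million cells each for the two marks and IgG, using at least four donors and label-free DIA. Optimise on a cell line at that input first.
3. Use the remaining cells for CUT&Tag to check where the marks, and later your best hits, lie.

Crosslinked ChIP-MS usually needs tens of millions of cells, so it is a fallback if you can pool donors. Native IP is better for stable nucleosome binders, but loses many transcription factors.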